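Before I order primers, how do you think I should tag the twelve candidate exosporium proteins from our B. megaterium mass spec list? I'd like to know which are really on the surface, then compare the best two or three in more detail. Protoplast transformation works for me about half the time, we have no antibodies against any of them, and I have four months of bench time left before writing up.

I'd make C-terminal GFP fusions to all twelve, each under its native promoter and ribosome binding site on a replicating shuttle vector that already works for you. That needs just one successful transformation per candidate, and commercial anti-GFP reagents solve the antibody problem. Save chromosomal work for the finalists.

1. In week one, design a common backbone with monomeric superfolder GFP and a flexible linker of about ten residues. Use identical 25-base Gibson overlaps for every insert, including roughly 300 bases upstream and omitting the stop codon. Genes inside operons need the operon's promoter. If a homolog suggests the C terminus is processed or needed for assembly, order N-terminal primers too.
2. In weeks two to four, clone in parallel in E. coli and sequence. Transform in batches with a known good plasmid, so you can recognize bad protoplasts, and freeze aliquots of good preparations. Move on once most constructs are in.
3. In weeks five to eight, sporulate two clones each and image sporangia and free spores. Include the untagged parent and, if possible, a known exosporium fusion. Plasmid fusions can leave many spores dark even when nearly all keep the marker, so judge candidates by the pattern on labeled spores, and don't rank them by fraction labeled.
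4. Test exposure by staining intact, unfixed spores with a red-labeled anti-GFP antibody, since a GFP ring alone can't distinguish coat from exosporium. Include an inner coat fusion as an inaccessible control. Use whole IgG, because nanobodies may penetrate further. Staining supports exposure, but a negative could just mean a buried tag.
5. In weeks nine to thirteen, integrate the best two or three by single crossover, keeping the plasmid strains as a fallback for qualitative localization. Single-copy fusions are usually dimmer but label spores more consistently, so use them for any proportions, and recheck the patterns, which extra copies can broaden. Compare localization, antibody accessibility and fusion size by western blot across three spore preparations. That leaves a month for repeats.

If a strong candidate stays dark, try the other terminus or a small tag such as FLAG, which is less likely to disrupt assembly. If transformation is still holding you up at week six, cut to the six candidates with the best peptide evidence.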